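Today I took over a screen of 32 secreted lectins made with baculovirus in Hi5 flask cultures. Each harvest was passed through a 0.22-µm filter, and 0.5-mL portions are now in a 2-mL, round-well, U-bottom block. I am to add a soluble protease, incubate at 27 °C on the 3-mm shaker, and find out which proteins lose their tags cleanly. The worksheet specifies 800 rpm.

The natural first choice is to keep the worksheet's 800 rpm, and here that is right. I would go to about 1,200 rpm if this block held growing Hi5 or swollen, infected Sf9, since those large cells sink at lower speeds on a 3-mm orbit. But these harvests have been filtered. The wells contain dissolved protein, and the protease is soluble too, so nothing needs holding in suspension. I will mix in the enzyme, seal the block, shake as written and run a gel beside undigested samples.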